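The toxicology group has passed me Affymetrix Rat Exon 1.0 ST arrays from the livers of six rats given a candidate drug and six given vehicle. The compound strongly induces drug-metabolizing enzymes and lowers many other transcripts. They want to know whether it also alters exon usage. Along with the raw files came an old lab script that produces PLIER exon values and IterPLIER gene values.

Those strongly induced enzymes are where the old script would fool me. IterPLIER tends to magnify a gene's response relative to its PLIER exons. Subtracting would leave false skipping in the induced genes and false inclusion in the lowered ones. I know this as a problem in human data, but it stems from the algorithms, so I'll assume rats are susceptible and check.

I'll replace both summaries with `apt-probeset-summarize -a rma`, using the rat core probesets (`-s`) and core meta-probesets (`-m`), and leave the log2 output as it is. Adding `-a dabg` with antigenomic probes to the exon run lets me define presence as p < 0.05 in at least three rats of a group. Exons must hybridize uniquely and be present in either group, and genes need at least half their exons present in both.

Next I'll compare exon minus gene signal between dosed and control animals. Plotted against gene log2 fold change, that difference should show almost no correlation. Even then, the toxicologists should verify individual exons by RT-PCR.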